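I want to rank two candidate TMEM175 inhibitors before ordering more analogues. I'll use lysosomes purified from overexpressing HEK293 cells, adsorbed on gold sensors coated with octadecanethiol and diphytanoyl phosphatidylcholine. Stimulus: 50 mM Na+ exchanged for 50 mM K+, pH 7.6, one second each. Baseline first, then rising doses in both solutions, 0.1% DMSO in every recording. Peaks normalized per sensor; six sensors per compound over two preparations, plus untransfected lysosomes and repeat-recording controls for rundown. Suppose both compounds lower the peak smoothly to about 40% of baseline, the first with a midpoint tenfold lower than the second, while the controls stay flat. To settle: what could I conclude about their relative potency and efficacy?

These sensors report capacitively coupled charge movement, so a solvent that changes the supported membrane could change the peak without touching TMEM175. For DMSO to mimic inhibition, however, it would have to differ between the exchanged solutions, rise with dose, or act cumulatively over the run. Here it is 0.1% in every recording, baseline included, so the exchange creates no solvent step and any steady effect is already in the peak used for normalization. A cumulative effect would appear in the repeat recordings, which are flat. DMSO therefore cannot account for the dose dependence or a tenfold separation between compounds.

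I could conclude that the first compound is about ten times more potent at inhibiting the TMEM175-dependent K+ response under these conditions. The flat controls argue against both rundown and a nonspecific compound effect on the lysosomes or sensor. With both curves levelling off near 40% of baseline, their efficacy is indistinguishable, at about 60% inhibition of the total peak. The remaining 40% includes any background exchange current, so the size of the untransfected signal will indicate roughly how much of it is unblocked channel activity.

I will fit each sensor with a free lower plateau, compare log IC50 values and plateaus, and report the potency ratio with its confidence interval, showing both preparations. The first compound wins on potency, and its analogues are the ones to order.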